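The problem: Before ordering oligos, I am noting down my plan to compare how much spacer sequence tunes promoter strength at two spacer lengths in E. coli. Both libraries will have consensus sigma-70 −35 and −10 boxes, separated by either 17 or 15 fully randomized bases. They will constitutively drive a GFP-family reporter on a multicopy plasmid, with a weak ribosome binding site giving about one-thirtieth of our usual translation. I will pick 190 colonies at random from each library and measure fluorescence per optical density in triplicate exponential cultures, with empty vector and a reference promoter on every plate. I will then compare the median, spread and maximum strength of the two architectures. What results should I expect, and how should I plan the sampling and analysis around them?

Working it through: Your natural expectation is that 17 bases, the known optimum for sigma-70, will give the higher median and maximum, while 15 will give weaker promoters that depend more on sequence. Whether you see that depends on what happens between oligo and colony.

Could the weak ribosome binding site bury the signal? With consensus boxes on a multicopy plasmid, most clones should still exceed empty vector, so I would drop that worry. Sample size is also adequate for medians and spreads, although a maximum rests on one clone.

The weak site reduces protein burden, but it does nothing to reduce initiation of transcription. Consensus boxes at optimal spacing can drive enough transcription to burden the host or run through into the origin and disturb plasmid maintenance. Your promoters are active from the moment of transformation, so growing a colony is itself a selection, probably much harsher on the 17-base library. Random picking cannot recover clones that never grew, and neither plate control would reveal their absence.

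Oligo synthesis also supplies escape routes, because occasional deletions and damaged boxes give weaker promoters that selection can enrich. I therefore expect fewer or smaller colonies from the 17-base library, with an excess of defective or unusually weak promoters. Its median and maximum could fall to or below those of the 15-base library, while broken clones inflate its apparent tunability. I cannot be sure of the severity in your backbone, but the risk is substantial and could reverse your conclusion.

I would order the oligos, but build both libraries in a single-copy or very low-copy vector with strong flanking terminators, restoring enough translation to keep the signal measurable. I would also sequence the promoter of every picked clone alongside the untransformed pools, so that enrichment of defects or shifts in spacer composition expose any remaining selection.

Then compare only intact, correct-length clones, using the median, log-scale interquartile range and 95th percentile. If the 17-base library still looks depleted, report its upper end as a lower bound on what that architecture can do.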